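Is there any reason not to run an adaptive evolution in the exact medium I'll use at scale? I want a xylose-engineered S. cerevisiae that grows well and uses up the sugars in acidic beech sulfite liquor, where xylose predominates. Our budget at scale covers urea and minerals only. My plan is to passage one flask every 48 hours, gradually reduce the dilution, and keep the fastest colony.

Yes. That route gives tolerant yeast that stops at low density and can leave virtually all your xylose. Feeding the finished strain yeast extract won't cure it. Either sparse nutrition halts cultures before xylose, so that selection favours only survival and a quick start, or perhaps the density at transfer is what chiefly counts.

Put 10 g/L yeast extract in the evolution medium and wait for an OD600 of about 20 or more before each passage. Do both, in several independent flasks. Some of those lines will use xylose back on urea, with a longer lag, while others will struggle there.

Work up from 10–20% liquor toward 90% as lag and yield level out. Add 20 g/L xylose while below 30%, then 10 g/L up to 50%.

Next, test colonies from every flask in 80% liquor with urea and minerals, watching final density as well as lag. Don't rely on clean xylose plates, which the poor performers also pass. Assay the finalists in liquor with your production nutrients and pH, and keep the one that leaves the least xylose.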